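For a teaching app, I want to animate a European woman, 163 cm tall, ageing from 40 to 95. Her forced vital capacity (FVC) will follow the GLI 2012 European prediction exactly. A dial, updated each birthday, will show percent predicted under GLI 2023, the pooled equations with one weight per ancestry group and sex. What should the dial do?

Best answer: Your denominator draws on a different blend of people as she ages. Whenever the thing sampled shifts between readings, that shift enters the apparent change. Measurements of DNA replication origins have this problem: move the assayed site closer to the signal peak, and an origin looks stronger without needing to be.

Here the oldest weighted data sit nearer the high-volume, European end of the population. That probably slows the reference's decline, so viewers could read her sinking dial as disease.

Expect it to start above 100%, fall in later life, and cross 100% at about 78. Constant group weights can build changing composition into a pooled curve, which is free to exceed even the highest earlier group curve. For a man of 177 cm, the crossing comes at about 91.

Calculate the dial as 100 × 2012 European prediction / 2023 prediction. Add a second dial using GLI 2012 Other, which shares her trajectory and will hold steady, and caption the divergence as a difference between references.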